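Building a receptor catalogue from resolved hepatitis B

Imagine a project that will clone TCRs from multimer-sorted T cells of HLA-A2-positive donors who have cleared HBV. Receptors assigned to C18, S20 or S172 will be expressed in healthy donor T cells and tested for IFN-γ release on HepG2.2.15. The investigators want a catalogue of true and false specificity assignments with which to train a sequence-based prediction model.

A model inherits the errors in its training labels, and this design risks concentrating errors in one epitope. CD8 cells bearing C18 or S20 receptors kill HepG2.2.15, whereas some S172 receptors activate neither CD8 nor CD4 cells on it. Such silence need not mean a wrong assignment. In one instance at least, the receptor recognizes envelope-transfected HeLa, infected HepaRG and a higher-envelope HepG2 line, all expressing HLA-A2. Success with the other epitopes therefore cannot certify S172 negatives.

The essential step is to challenge each apparent negative with a second, unrelated target before labelling it. For S172, compare HLA-A2 HeLa with and without the S gene. As this project is still being designed, the first arrangement worth trying is a panel of different backgrounds and antigen levels, including a high expresser. Assess both T-cell subsets, because certain C18 and S20 receptors detect HepG2.2.15 only in CD8 cells. Where grades within an epitope are wanted, function in CD4 cells is a usable basis in place of multimer intensity.

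Next, resolve doubtful entries by strongly expressing full-length antigen, with the correct epitope, in the unrecognized line. Include an empty-vector transfection, demonstrate expression, and assay lysis together with IFN-γ. A restored response earns a positive entry, annotated as possibly requiring much antigen. Continued silence counts only if a different receptor for that epitope responds to those cells without supplied peptide.

Finally, test leading receptors on infected cells before describing them as recognizing liver targets. One serviceable system is HLA-A2-transduced HepaRG, matured for four weeks with 1.8% DMSO and then infected overnight at an MOI of 200 in 5% PEG. After ten days, apply T cells for 44 hours in hydrocortisone-free medium, and determine IFN-γ, ALT release, HBeAg and viral DNA for each well.

For training, label specific recognition of processed antigen on any target as positive. Reserve negative labels for receptors that fail across the panel, including on a proven presenter of their epitope, and leave unresolved receptors out of the training set.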